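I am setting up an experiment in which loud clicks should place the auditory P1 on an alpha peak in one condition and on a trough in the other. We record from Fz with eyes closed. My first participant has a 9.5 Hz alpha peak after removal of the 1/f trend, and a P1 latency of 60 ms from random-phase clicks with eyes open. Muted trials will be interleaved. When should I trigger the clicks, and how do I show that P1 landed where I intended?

Alpha advances 360° × 9.5 × 0.060, or about 205°, before P1. Subtract that from the desired phase. With peaks at 0°, trigger at 155° for the peak condition and 335° for the trough condition.

The crucial choice is to keep later samples out of your verification. With zero-phase filtering, a correct half-cycle separation at onset can shrink to a few tens of degrees at P1, probably because subsequent evoked activity leaks backward. You could then wrongly conclude that the clicks missed.

For each trial, Fourier transform one raw window ending at onset and another ending at P1. Set negative frequencies to zero, double the positive ones, and apply the complex response of a causal band-pass spanning 0.75 to 1.25 times the alpha frequency. After inversion, the endpoint's angle is your phase.

Score onset accuracy by averaging exp(i × (measured − target)) in radians. A bias near 10° and a length near 0.9 are achievable, though reusing the trigger algorithm flatters both.

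Expect nearly opposite P1 means. These lagging estimates largely reflect prestimulus alpha, so they cannot exclude a real reset.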